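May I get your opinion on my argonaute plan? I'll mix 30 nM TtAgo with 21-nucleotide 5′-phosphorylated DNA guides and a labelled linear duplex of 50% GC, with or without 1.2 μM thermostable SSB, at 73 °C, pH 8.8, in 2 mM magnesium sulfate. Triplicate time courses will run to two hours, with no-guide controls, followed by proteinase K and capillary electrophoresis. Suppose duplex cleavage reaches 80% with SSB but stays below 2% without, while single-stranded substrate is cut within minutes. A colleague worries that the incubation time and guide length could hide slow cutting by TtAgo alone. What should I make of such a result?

Your colleague is right that a two-hour experiment cannot exclude very slow cutting, but your numbers already limit how much could be hidden. Assuming roughly first-order kinetics, 80% cleavage versus less than 2% implies a rate difference of at least about eightyfold. At that upper limit, TtAgo alone would need about three days to cut half the substrate. A longer incubation might reveal some product without erasing the contrast.

Guide length could affect the absolute rate, and shorter guides might perform better. However, both arms use the same guides, and cleavage of single-stranded substrate within minutes shows that they load and support catalysis. The likely barrier is access to the target strand. A 50% GC duplex of ordinary length should remain largely paired at 73 °C in magnesium, and TtAgo has no helicase activity. SSB plausibly captures transiently opened DNA and makes it available.

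Provided the products have the predicted sizes and the no-guide controls remain intact, you can conclude that SSB strongly promotes guide-directed duplex cleavage and is needed for efficient cutting under these conditions. Report TtAgo alone as giving less than 2% in two hours. You would need longer incubations or other guide lengths only to claim an absolute requirement.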